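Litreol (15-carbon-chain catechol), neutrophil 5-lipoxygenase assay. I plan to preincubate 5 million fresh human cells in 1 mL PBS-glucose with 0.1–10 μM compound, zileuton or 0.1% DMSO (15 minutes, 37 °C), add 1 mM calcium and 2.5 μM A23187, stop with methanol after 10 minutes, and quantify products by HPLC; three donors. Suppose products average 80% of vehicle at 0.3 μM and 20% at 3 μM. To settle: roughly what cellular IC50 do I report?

The two readings sit symmetrically about 50%, so on a log concentration axis the midpoint is their geometric mean, √(0.3 × 3) = 0.95 μM. Assuming plateaus at 100% and zero, the Hill slope is about 1.2, which is ordinary for enzyme inhibition.

Could the long chain be lysing the cells and lowering products that way? Lysis would have to disable about half of them within 25 minutes at 1 μM. That is 1 nmol of compound against very roughly 10–30 nmol of cell phospholipid, or a few percent to a tenth even if all of it enters the membranes. Detergent-like rupture generally needs a considerably higher loading and tends to set in steeply, whereas this response is graded across a tenfold range. A lipophilic catechol is also well suited to inhibiting 5-lipoxygenase at these concentrations by keeping its iron reduced. Membrane damage is more plausible at 10 μM, but most of the inhibition has occurred by then.

Fit each donor's full curve for the final mean and spread. Report a cellular IC50 of roughly 1 μM.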